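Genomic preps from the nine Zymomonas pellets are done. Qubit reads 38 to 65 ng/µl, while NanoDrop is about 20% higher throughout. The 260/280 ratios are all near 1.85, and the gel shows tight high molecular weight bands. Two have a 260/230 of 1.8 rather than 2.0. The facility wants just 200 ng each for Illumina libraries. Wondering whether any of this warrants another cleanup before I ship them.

No, ship all nine as they are. A 260/230 of 1.8 is fine for Illumina libraries and usually reflects a trace of extraction buffer, which gets diluted during the prep. NanoDrop commonly reads 20% above Qubit because it also counts RNA and free nucleotides. Your 260/280 ratios and gel indicate clean, intact DNA, so another cleanup would mostly just lose material.

Here is how I'd send them:

- Use the Qubit values on the submission form and name the method. At your concentrations, 200 ng is only 3.1 to 5.3 µl.
- Check the facility's minimum volume, since that will probably decide how much you send. If none is given, 20 µl provides 760 to 1,300 ng, enough for their QC and a repeat library.
- If they want equal concentrations, dilute in 10 mM Tris at pH 8 to 8.5, for example to 20 ng/µl. Tell them if you eluted in standard TE, because its EDTA can affect enzymatic fragmentation.
- Mix by flicking and spin briefly before aliquoting, as high molecular weight DNA can be unevenly dissolved.
- Use well-sealed, low-binding tubes and ship overnight with a cold pack unless they specify otherwise, ideally early in the week. Keep the remainder at −20 °C as a backup.

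If the facility lists 2.0 as its 260/230 target, mention the two lower readings when you submit, and they will very likely accept them. Should they insist, clean those two with an equal volume of SPRI beads, wash twice with fresh 80% ethanol, elute in Tris without overdrying, and repeat the Qubit.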